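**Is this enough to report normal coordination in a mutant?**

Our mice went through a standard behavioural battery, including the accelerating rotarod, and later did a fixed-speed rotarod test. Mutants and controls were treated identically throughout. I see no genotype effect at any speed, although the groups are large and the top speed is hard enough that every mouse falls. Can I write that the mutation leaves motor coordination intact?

**Best answer**

Not yet, because your battery trained the mice before you measured them. A few sessions, even on another protocol, may let poorly coordinated mutants catch up at every speed. Identical treatment does not guarantee identical benefit. Large groups only measure the trained performance more precisely, and compensation can occur even when every mouse falls.

Write down how many motor trials each animal had, and when. Then run your fixed-speed test on age-matched littermates with no rod experience.

If you have none, give the existing mice a hard task they have never met, such as rapid reversals of rod direction. Rerun the familiar test around the same time to check for age-related decline, and look at trials and sexes separately.

Impairment only in naive mice or on the new task points towards compensation, although reversals could also expose a deficit simply by being harder. Normal scores there strengthen your claim.

This concern rests on limited evidence, and your mutants may be fine. Until you check, report "no detectable difference in rotarod-experienced mice, with compensation through practice not ruled out."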